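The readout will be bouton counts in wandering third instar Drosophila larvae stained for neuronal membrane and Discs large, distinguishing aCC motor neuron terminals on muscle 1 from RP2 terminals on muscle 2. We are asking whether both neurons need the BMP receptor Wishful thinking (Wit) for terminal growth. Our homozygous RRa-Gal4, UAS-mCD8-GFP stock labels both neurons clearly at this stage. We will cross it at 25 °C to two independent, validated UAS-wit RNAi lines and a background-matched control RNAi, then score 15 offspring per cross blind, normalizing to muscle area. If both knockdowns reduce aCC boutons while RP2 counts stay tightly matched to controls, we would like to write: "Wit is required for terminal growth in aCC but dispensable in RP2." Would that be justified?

The claim rests on a positive result in aCC and a null result in RP2, so the question is whether the two neurons receive an equivalent test.

Two independent hairpins make an off-target effect unlikely, while the matched control, blinding and normalization address background, scorer bias and muscle size. Noise could hide a modest RP2 effect among 15 larvae, but tightly matched counts with a narrow confidence interval would exclude a large one. Terminal identity needs some care because RP2 forms type Is boutons alongside another neuron's type Ib boutons on muscle 2. Discs large staining is much weaker around Is boutons, so the planned stains can separate them.

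That leaves the knockdown itself. Validation shows that the hairpins can deplete Wit, but depletion in a particular neuron depends on how much Gal4 it makes and when. The evidence for expression comes from a homozygous stock, with two copies each of driver and reporter, whereas the scored offspring carry one. Expression that is clear at two copies may be weak or patchy at one, and need not be equal in aCC and RP2, although results differ between labs on whether RP2 labeling drops at one copy. Moreover, mCD8-GFP is stable, so labeling in a wandering larva does not establish strong Gal4 activity throughout terminal growth.

Nothing in the design would expose such a failure. Terminals are counted with antibody stains, so an RP2 expressing little hairpin would be scored like any other. Both RNAi lines share the driver and would fail together, and the aCC phenotype demonstrates effective knockdown only in aCC. Normal RP2 counts are therefore expected both if Wit is dispensable and if RP2 retains enough of it.

Separating these explanations requires a measure of Wit function in the actual offspring. Nuclear phosphorylated Mad provides one, since it depends on Wit signaling in motor neurons. Its loss in RP2, alongside normal bouton counts, would support dispensability, whereas its persistence would leave the question open.

The sentence is therefore not justified by the counts alone. The crosses should proceed with one addition, measuring nuclear phosphorylated Mad in identified aCC and RP2 cells of knockdown and control larvae. Unless RP2 loses the signal to near background, the report should read: "RRa-driven wit knockdown reduces aCC terminal growth, with no detectable change in RP2."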